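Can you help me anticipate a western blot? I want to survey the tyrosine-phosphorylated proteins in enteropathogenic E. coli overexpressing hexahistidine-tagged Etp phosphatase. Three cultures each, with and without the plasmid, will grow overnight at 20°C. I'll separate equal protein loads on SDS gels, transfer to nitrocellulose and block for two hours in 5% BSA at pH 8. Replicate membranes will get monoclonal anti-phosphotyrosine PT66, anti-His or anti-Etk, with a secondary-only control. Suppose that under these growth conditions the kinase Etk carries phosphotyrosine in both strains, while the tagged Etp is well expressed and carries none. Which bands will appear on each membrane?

The main thing that could mislead you is PT66 sticking to the large amount of Etp concentrated in one band. Your secondary-only membrane would not reveal that, because the binding would come from the primary antibody. However, PT66 recognises phosphotyrosine with strong discrimination against unmodified protein, and neither a histidine tag nor a denatured phosphatase supplies that epitope. BSA is also a suitable blocker. Heavy loading and long exposure might produce a faint shadow, but a convincing band is unlikely. If one appears, competition with free phosphotyrosine or phosphatase treatment would test it.

The other consideration is that Etp dephosphorylates Etk. You have stipulated that Etk remains phosphorylated in both strains, so erasing its signal would require near-complete dephosphorylation after harvest. That could happen in a native lysate left standing, but prompt heating in SDS sample buffer prevents it. Excess Etp may still weaken the band in the plasmid strain.

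On the PT66 membrane, expect Etk at roughly 80 kDa in all six lanes, possibly fainter with Etp overexpression, and no specific band at Etp's position. Weaker bands from other tyrosine-phosphorylated proteins may appear, but your assumptions do not fix which. The related kinase Wzc, if expressed, would run close to Etk.

On the anti-His membrane, expect a strong band at roughly 17–19 kDa, depending on the tag linker, in the three plasmid lanes only. Any faint bands shared with the plasmid-free lanes would be host background. On the anti-Etk membrane, expect the roughly 80 kDa band in all six lanes, aligned with the PT66 signal and probably similar in strength between strains. The secondary-only membrane should be essentially blank.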